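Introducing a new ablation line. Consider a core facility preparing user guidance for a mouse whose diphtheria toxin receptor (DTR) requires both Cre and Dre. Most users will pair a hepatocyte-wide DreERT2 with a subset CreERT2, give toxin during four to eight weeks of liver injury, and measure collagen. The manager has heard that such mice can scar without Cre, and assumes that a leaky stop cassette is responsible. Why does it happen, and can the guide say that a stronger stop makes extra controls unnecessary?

A user who compared ablated mice only with Cre; DTR littermates could underestimate a benefit, or report harm from a neutral ablation. With Alb-DreERT2, p16-CreERT2 and a two-stop Rosa26 DTR allele, four weeks of CCl4, tamoxifen and toxin leave very mild fibrosis in zones 1 and 2, outside the usual pericentral injury. It requires the Alb driver and DTR but not the p16 driver, so Dre-negative controls lack it. Ablation in that system still lowers fibrosis overall.

The dependence on genotype is much firmer than the mechanism. Once Dre has acted, a hepatocyte has only the lox-flanked stop ahead of DTR. Leakage through it could sensitize non-target cells to toxin, which makes the manager's idea plausible. Yet the same pattern would be expected if Dre now and then removed the lox-flanked stop itself, and a stronger stop would be no help in that case. A new construct could have more background, less or none, and is best judged by a direct check.

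1. Breed littermates carrying only the broad driver and DTR.
2. Take a few through the user's entire tamoxifen and injury course, giving half toxin and half vehicle. Include toxin-treated mice without the broad driver. An eight-week project needs an eight-week check, in case the scarring accumulates.
3. Score Sirius red in each zone, blind to group, and look for an excess in carriers.
4. Where there is one, begin with broad-driver DTR littermates, given tamoxifen and toxin, as the main comparator. They are also the first pick for a single-control budget. The case for them is a logical one, namely that they share the ablation group's background.
5. Where resources allow, include both single-driver DTR groups and a double-driver group without DTR, all on identical schedules.
6. If background comes close to the anticipated effect and is greater with toxin than vehicle, try a reduced dose and reassess both fibrosis and clearance.

The facility should drop the promise about a stronger stop, and supply broad-driver DTR littermates with every ablation cohort.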